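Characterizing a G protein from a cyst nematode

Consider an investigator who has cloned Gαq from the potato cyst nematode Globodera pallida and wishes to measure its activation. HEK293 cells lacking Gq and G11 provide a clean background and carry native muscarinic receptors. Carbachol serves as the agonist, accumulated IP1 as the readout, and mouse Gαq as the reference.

Coexpress the nematode subunit with both RIC-8A and the M3 receptor from the first experiment onward. The customary mixture for 2.8 million cells is 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector, delivered with 24 µg polyethylenimine.

Although native receptors suffice for mouse Gαq, a nematode homolog may produce no detectable signal. Neither the chaperone nor additional receptor necessarily restores it alone. Poor folding and weak coupling may each conceal the correction of the other, an unproven explanation that illustrates why changing one variable at a time can fail.

The evidence is narrow and laboratories disagree, so the requirement should be tested for each protein. The pilot comprises the complete mixture, each single supplement and unsupplemented Gαq, all with corresponding Gαq-free controls.

Two days later, 50,000 cells per well receive up to 100 µM carbachol in LiCl buffer for 40 minutes at 37 °C. A usable condition gives a baseline-subtracted response that increases with dose and exceeds its control over three independent transfections. Uniformly flat curves call for expression and localization checks.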